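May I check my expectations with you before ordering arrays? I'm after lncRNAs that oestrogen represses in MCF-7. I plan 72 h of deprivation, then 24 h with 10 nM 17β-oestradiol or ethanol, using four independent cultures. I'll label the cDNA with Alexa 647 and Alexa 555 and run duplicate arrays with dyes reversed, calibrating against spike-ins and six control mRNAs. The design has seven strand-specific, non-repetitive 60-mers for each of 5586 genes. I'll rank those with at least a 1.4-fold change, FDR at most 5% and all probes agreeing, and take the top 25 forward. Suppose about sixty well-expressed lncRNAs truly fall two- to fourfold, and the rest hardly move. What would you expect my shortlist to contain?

My first expectation is 25 truly repressed lncRNAs, mostly from the stronger end of your sixty, since a two- to fourfold fall in a well-expressed transcript comfortably clears your 1.4-fold cutoff.

Could hybridization artefacts, or chance across 5586 genes, push impostors above them? Dye bias would have to survive reversal of the labels, which largely cancels it. Cross-hybridization can mislead one probe, but seven non-repetitive, strand-specific probes would all have to follow some other oestrogen-responsive RNA, which is unlikely outside close paralogues. Noise would have to repeat across four independent cultures and rival a real drop of at least twofold. Your 5% FDR allows roughly three false calls among sixty or so, and those should sit near the cutoff, well below the top 25.

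So the straightforward expectation holds. All or nearly all of your shortlist should be real, probably with true falls of around three- to fourfold, though the arrays may compress the ratios and shuffle close ranks. I'd go ahead and order them.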